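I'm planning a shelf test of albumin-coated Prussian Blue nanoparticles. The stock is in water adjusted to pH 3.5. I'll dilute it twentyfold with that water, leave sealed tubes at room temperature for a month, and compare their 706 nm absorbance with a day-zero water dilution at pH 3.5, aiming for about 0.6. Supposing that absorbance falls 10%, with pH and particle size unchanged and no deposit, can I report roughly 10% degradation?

Best answer. People will ask about detector saturation, but 0.6 is comfortably within an ordinary spectrophotometer's linear range.

You are attributing all the fading to destruction, which overestimates it whenever something else also lowers the signal. With these particles, the known culprit is a move from water to pH 7.4. That reversibly blue-shifts the band and cuts it by about 20% in seconds, so buffer experiments need their 100% reading taken in buffer straight after mixing.

That effect requires a pH difference, though, and your stock, reference and samples all share one medium at pH 3.5. There is no step to miscount. Keep your water reference, calculate 100 times the final absorbance over the initial one, both blank-corrected, and report about 10% degradation as measured by absorbance.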